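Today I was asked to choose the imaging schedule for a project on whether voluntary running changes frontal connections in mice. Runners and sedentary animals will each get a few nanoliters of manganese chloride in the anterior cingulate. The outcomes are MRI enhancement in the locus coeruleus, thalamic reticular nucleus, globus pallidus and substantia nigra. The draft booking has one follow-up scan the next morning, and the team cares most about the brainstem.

I should book a 6 h scan as well as the 24 h scan, and make 6 h the main readout for the locus coeruleus. Waiting a day sounds sensible for a faraway target, but manganese moves at something like 5 mm/h. Dividing an 8 mm path by that speed gives under two hours. The deposit, meanwhile, will be nearly spent by morning. A late scan alone could show weak brainstem signal in both groups simply because it has already drained.

For predictions, then, I will consider what keeps supplying each region. The locus coeruleus and reticular nucleus receive direct input, so I expect early enhancement followed by decline. The pallidum and nigra sit downstream of a heavily loaded striatum, so I expect them to keep climbing, possibly through synaptic transfer. Merely finding an indirect route in an atlas would not be enough.

My procedure will be as follows.

1. I will scan before injection and at 30 min, 6 h and 24 h.
2. I will locate each dark injection core at 30 min, because a millimeter's displacement can change the targets, and confirm that the site fades by 24 h.
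3. I will align and intensity-normalize the images, then place bilateral regions about 0.3 mm wide.
4. I will calculate 100 × (S(t)/S(30 min) − 1) from mean intensity S, which discounts early diffusion.
5. I will fit time, running group and their interaction, with mouse as a random effect.
6. I will inspect the fourth ventricle and adjacent tissue before crediting locus coeruleus signal to axons.

These predictions concern intensity. Extent, the fraction of a structure's voxels that are significant, can hold steady while intensity drops.

The supporting evidence is narrow, and the direct-versus-relayed rule is imperfect, since enhanced volume can keep growing in the directly innervated striatum. I will pilot a few runners with extra time points and avoid claiming true peaks or synapse numbers.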